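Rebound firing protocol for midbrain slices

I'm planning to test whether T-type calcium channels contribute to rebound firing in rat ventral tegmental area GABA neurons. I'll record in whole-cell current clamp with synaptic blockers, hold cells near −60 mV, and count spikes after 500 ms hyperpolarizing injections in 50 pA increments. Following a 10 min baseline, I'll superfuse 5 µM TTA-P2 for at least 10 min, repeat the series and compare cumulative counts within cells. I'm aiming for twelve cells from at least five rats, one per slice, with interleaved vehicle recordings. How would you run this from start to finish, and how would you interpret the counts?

Rebound depends on the voltage reached, so a drug-induced change in input resistance could distort a comparison at fixed current. To explain a large loss of spikes, however, resistance would have to fall enough to leave T-type channels substantially inactivated. These channels carry little standing current at −60 mV or below, and TTA-P2 is fairly selective, so this is unlikely. The recorded voltages provide a direct check. Rundown should also be modest, and the interleaved vehicle recordings will measure it.

The plan can proceed as designed. Identify GABA neurons by a label or post hoc staining, patch with a potassium-based internal solution, balance the bridge and establish the stable baseline. Use steps reaching roughly −90 to −100 mV, several seconds apart, with a fixed counting window such as 500 ms. Apply TTA-P2 for at least ten minutes, restore −60 mV with bias current and repeat the identical series. Match the solvent in vehicle recordings, and exclude cells whose access resistance changes by more than about 20%.

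Compare within-cell changes in cumulative counts between drug and vehicle. A greater fall with TTA-P2, at comparable hyperpolarization, supports a T-type contribution and is the likeliest outcome. Remaining spikes may reflect Ih or other conductances, and slow washout would not undermine the result.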